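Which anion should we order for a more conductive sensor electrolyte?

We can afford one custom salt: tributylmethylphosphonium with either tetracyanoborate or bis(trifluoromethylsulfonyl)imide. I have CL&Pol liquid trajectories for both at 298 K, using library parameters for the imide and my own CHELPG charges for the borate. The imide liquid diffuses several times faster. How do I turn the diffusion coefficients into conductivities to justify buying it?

Hold the order, because that ranking may be an artefact. In a Drude model, CHELPG tetracyanoborate can aggregate and slow both ions by a factor of about four to seven, enough to reverse your choice.

Rebuild that liquid with atomic dipole moment corrected Hirshfeld (ADCH) charges, calculated in Multiwfn from the optimized anion. Give equivalent atoms their mean charge, retain a net −1, and generate the Drude particles afterwards. Verify that Lennard-Jones well-depth scaling touches cation–anion coefficients exclusively. Extending it to all pairs inflates diffusion by an order of magnitude or more. The imide can keep its library charges.

Next, see whether close anion contacts have diminished, and compare density and diffusion with any published measurements. Failing diffusion data, use known viscosities of related salts: the runnier liquid should generally diffuse faster. The basis for ADCH here is slim and may not cover your cation.

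Then estimate σ = ne²(D₊ + D₋)/(k_B T), where n is the number of ion pairs per volume. This Nernst–Einstein value ignores correlated motion, so treat a small difference as undecided.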